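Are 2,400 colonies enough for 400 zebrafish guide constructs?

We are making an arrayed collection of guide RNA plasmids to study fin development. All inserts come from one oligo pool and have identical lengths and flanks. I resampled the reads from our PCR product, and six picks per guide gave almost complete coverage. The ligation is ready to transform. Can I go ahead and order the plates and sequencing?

Ordering on that calculation could leave you expecting a nearly full collection and receiving as little as half. It assumes that guides keep their proportions through cloning, which matching lengths and flanks do not guarantee. Even tripling the picks does little for guides that have become very rare. Some pools do clone evenly and there is no dependable correction factor, so check yours.

Keep outgrowth short and plate many times more independent transformants than you intend to pick. Set some plates aside, scrape the others, and sequence the scraped plasmids with as little PCR as possible. This gives each guide's frequency, p, with zero for any you cannot detect. Also sequence a few dozen single colonies to estimate the pure, readable fraction, u, and the error-free fraction, q. Those few cannot tell you coverage.

Now average 1 − (1 − u·p·q)^N across all 400 guides for a range of pick counts N. Order for the N that meets your goal. If the curve levels off too low, put the money into a smaller pool of the missing guides.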